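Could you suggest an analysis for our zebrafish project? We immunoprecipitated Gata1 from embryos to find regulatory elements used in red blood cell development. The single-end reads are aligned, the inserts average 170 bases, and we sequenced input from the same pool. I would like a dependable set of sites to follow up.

I would establish whether your input helps before relying on it. Where it underrepresents ChIP background, MACS2 may accept noise, potentially swelling your list severalfold. This is sparsely documented, so test it on your embryos.

1. Generate calls with and without input, both using `--nomodel --extsize 170 -q 0.05`.
2. Isolate the input-dependent calls. Look for summits exceeding their ChIP flanks and GATA motif enrichment over matched random regions.
3. Keep the input if they pass. If most fail, follow up the no-control sites, excluding any mirrored by an obvious input spike.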